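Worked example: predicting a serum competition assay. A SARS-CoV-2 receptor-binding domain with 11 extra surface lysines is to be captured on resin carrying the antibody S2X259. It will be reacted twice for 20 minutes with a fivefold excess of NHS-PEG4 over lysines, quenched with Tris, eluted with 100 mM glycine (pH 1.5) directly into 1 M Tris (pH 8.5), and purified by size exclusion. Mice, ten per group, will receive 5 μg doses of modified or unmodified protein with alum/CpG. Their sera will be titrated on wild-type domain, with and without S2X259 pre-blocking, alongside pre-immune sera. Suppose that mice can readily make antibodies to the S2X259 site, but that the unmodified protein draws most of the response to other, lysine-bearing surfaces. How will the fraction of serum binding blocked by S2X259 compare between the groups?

The bound antibody shields its epitope while exposed lysines are PEGylated, so elution should release a protein with that site intact and its competitors masked. PEG4 is short and some gaps will remain, but the 11 extra lysines and two reaction rounds should give substantial coverage. Partial masking is enough to shift the response.

The pH 1.5 elution could damage the protected site. However, exposure is brief, the domain is held by disulfides, and size exclusion removes aggregates. Most of the protein would have to remain misfolded to erase the effect, which is unlikely and easily checked by S2X259 binding.

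The mice may also make antibodies to PEG or the altered surfaces. These will largely miss your unmodified wild-type assay antigen, so they should contribute little to the measured fraction.

You should expect S2X259 to block a larger fraction of binding in the modified-protein group. Total titres may be lower, so compare blocked and unblocked titres within each mouse, using the pre-immune background and the unsaturated part of the curves. The higher fraction would indicate focusing on the site and its overlapping neighbours, without necessarily meaning more antibody to it in absolute terms.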